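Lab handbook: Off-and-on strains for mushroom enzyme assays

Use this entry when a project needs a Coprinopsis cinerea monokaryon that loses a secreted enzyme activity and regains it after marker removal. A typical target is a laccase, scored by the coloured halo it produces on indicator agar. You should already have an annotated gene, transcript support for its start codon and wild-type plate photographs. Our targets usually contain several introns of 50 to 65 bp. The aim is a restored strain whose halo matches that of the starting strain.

Cre excision always leaves a 34 bp loxP site, together with any cloning sequence outside the original pair, so a restored halo reports on a scarred gene. In a short fungal intron, that scar can substantially lower function even when all the splice signals remain. Disturbed splicing is a plausible but unproven cause.

1. Design the homology arms to meet about 7 bp upstream of the start codon, with no deletion. This is the decisive choice. The cassette can silence the gene from here or from an intron, but the upstream scar can be almost harmless.
2. Put directly repeated loxP sites around a thymidine kinase and antibiotic resistance fusion. Write out the final allele, minimise cloning remnants and orient the scar to add no start codon, since one could divert translation.
3. Purify a correctly targeted transformant and confirm that the halo is lost. Otherwise, later activity cannot be credited to excision.
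4. Treat protoplasts with Cre protein and plate on fluorodeoxyuridine, which selects against the marker. Try about 60 µg/L final concentration, adjusting for this species. Plate a sample without Cre to reveal background survival.
5. Run PCR with two primers flanking the site and one within the cassette, giving a distinct size for each allele. Keep isolates showing only the wild-type length plus the scar. This excludes leftover wild-type nuclei, which also make halos. Excised and cassette bands together suggest mixed nuclei.
6. Plate equal inocula of several confirmed excisants, wild type and the disrupted parent. Compare halo onset and intensity before setting a scoring day and threshold, because delayed recovery can pass for failed excision.

This placement rule rests on little evidence, and experience differs between labs, so use step 6 to test it for every target. Some genes may be sensitive upstream, and long introns may tolerate the scar. Permanent deletions need no such precaution.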